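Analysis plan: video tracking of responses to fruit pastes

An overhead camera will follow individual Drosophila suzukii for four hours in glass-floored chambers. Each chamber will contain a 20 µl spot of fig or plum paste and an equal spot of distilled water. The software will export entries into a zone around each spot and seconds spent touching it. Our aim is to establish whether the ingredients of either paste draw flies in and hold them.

Amendment before recording: water may give too low a baseline, since flies can visit and linger at even non-nutritive gel far more than at water. Each paste will instead face 20 µl of plain agar in water, confirmed to stay raised for four hours. Additional chambers will pair agar with water to measure the blank's own effect.

For each pairing separately, we will report entry and contact-time ratios with confidence intervals, using chambers as replicates. Claims about ingredients will require outperforming agar. Evidence for this blank is limited, so the additional chambers also check it in our apparatus.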